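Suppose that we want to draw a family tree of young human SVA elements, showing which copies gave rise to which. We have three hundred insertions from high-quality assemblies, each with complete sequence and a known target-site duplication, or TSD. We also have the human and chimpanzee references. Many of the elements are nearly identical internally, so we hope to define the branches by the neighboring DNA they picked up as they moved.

The DNA that an SVA inherits from its parent's downstream flank can be as short as about nine bases, and the same piece can sit in several relatives. Think about what the customary filters then do to your tree. A 30-base minimum erases the short links. A demand for unique mapping erases the very families whose members are already in the reference.

So begin by aligning each insertion to its subfamily consensus. Collect whatever non-SVA sequence precedes its downstream TSD, leaving out poly(A) and lone substitutions in the tail. Don't insist on an internal tail or a second polyadenylation signal. Don't mask repeats either, because you should expect them in half or more of these segments.

Map the longer pieces and look at every strong hit. Is it followed by poly(A)? Does it lie with an SVA inside one TSD pair? Then you have probably found another recipient. The original locus has neither feature and is usually there in chimpanzee. Map composite pieces part by part, but count the insertion once.

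Now look upstream of that origin for a source SVA, in the references and among your own insertions. Finding its TSD within the carried segment confirms it. If the source is missing, a clear origin still stands, since the parent may be rare or lost.

What about pieces too small to map? Choose candidate parents by subfamily and shared variants, and align the whole insertion against them, flanks included. You want the extra bases to match just beyond the parent's tail, starting with the parent's TSD, which is distinct from the new insertion's own. Anything unmatched remains unresolved.

Could that match be luck? With N candidates and k bases, expect N/4^k chance matches, or about 0.004 for a thousand candidates and nine bases. That is optimistic for A-rich sequence, and the false-positive rate hasn't been established, so use unrelated SVA flanks to set your limit.

Finally, group insertions sharing a segment and check that their origins agree. Present the tree and the transduction rate with and without the short calls.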